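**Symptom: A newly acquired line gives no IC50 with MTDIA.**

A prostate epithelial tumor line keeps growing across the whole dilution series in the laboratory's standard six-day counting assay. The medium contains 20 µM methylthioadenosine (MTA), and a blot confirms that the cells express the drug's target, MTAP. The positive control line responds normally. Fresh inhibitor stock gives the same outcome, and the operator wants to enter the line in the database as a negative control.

**Possible cause:** Treatment ended too soon. Cells unresponsive at six days can show nanomolar sensitivity at twelve, perhaps after temporarily compensating with extra MTAP. A faster positive control cannot validate this duration.

**Remedy:** Repeat for at least 12 days, replenishing medium, MTDIA and 20 µM MTA every 48 hours. Count and replate every four days, allowing for removed cells, and find the dose that halves counts relative to MTA alone. Evidence for this timing is limited, so extend treatment while the IC50 falls. Register a negative control only if every curve stays flat.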